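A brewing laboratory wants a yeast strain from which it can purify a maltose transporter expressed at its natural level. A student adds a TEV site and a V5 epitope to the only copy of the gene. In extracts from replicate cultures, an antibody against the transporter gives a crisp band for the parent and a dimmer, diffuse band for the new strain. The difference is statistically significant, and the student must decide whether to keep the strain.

**Question 1. Does the significant difference show that the strain makes less transporter?**

No, it establishes only lower blot signal. Even a short tag can smear a protein and impair its detection. That bias recurs in every culture, so replication cannot remove it.

**Question 2. Which experiment separates poor detection from low abundance?**

Extract both strains without boiling, SDS or cysteine-alkylating inhibitors. Incubate half of each extract with TEV protease and half without, then denature and blot them together, probing the retained transporter. Digestion should eliminate its V5 signal, give one band near the parental position and leave parental intensity unaffected. Measure whole band regions relative to loading. For each treatment, divide the tagged mean by the parental mean and obtain a confidence interval across cultures.

**Question 3. Which result should decide the strain's fate?**

The cleaved ratio should decide. A return to about one supports keeping the strain, whereas a ratio that stays low points to a real shortage. The approach rests on evidence from one mammalian protein, so the student should also immunostain permeabilized yeast for the native transporter.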